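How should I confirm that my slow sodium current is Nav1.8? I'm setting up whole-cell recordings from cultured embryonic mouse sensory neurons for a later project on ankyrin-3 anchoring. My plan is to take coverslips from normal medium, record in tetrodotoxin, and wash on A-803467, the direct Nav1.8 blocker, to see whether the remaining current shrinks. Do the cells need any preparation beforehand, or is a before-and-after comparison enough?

A before-and-after comparison in ordinary cultures is enough. Extra preparation matters in these neurons when you disrupt Nav1.8's attachment to ankyrin-3. An anchoring peptide produces no detectable loss of conductance unless the cells are stimulated with cAMP before recording. Your compound, however, acts directly on the channels that are already carrying the current, so its action is visible in unstimulated cells.

Here is the procedure.

1. Bathe the neurons in recording solution with 500 nM tetrodotoxin. This removes the toxin-sensitive sodium currents and leaves mainly Nav1.8.

2. Establish the whole-cell configuration, compensate series resistance and note the capacitance. Repeat a depolarizing test pulse until the peak current is steady.

3. Record a baseline family of voltage steps. Keep the holding potential and pulse interval fixed for the rest of the experiment, since both affect how many channels are available.

4. Perfuse the blocker at a concentration documented as selective for Nav1.8, keeping tetrodotoxin and solvent levels constant. Continue the test pulses until the response levels off.

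5. Repeat the voltage family. Calculate percentage block as 100 × (1 − peak current in blocker ÷ baseline peak current), using the same test voltage. Subtracting the blocked traces from the baseline traces gives you the drug-sensitive component.

6. Run other cells through the same timing with solvent alone, so that you can tell block from rundown. Check that series resistance stays stable in both groups.

A clear loss of the slow current, beyond any drift with solvent, supports its identification as Nav1.8. Save the cAMP step for the anchoring project, and do this check on coverslips straight from their normal medium.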